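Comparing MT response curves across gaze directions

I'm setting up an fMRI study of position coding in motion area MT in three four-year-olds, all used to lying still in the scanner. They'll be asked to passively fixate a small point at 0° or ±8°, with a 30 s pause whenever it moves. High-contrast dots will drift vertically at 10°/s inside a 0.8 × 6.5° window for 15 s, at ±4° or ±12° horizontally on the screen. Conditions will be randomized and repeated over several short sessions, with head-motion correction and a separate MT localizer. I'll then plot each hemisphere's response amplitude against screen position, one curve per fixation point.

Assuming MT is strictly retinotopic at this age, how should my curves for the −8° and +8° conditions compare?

Let's start with what retinotopic MT responds to, which is screen position minus actual eye position. With gaze at −8°, our stimuli at −12°, −4°, +4° and +12° land at −4°, +4°, +12° and +20° relative to the fovea. With gaze at +8°, they land at −20°, −12°, −4° and +4°. Perfect fixation would therefore give us curves displaced by 16°, each favouring the contralateral field.

Now we ask where the eyes will really be. We have four-year-olds, a small point with no task attached, and a high-contrast moving patch that appears for 15 seconds. That patch strongly attracts gaze, and children this young are poor at suppressing such looks. Lying still doesn't establish fixation, head-motion correction doesn't measure it, and nothing in the plan records the eyes. A brief glance would hardly matter, but here we should expect looking for a substantial part of each block. Because it is always directed toward the stimulus, repetition won't average it away.

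Whenever a child looks at the patch, it lands on the fovea, whatever its screen position or the assigned fixation point. Both hemispheres then respond well, and our two gaze conditions deliver almost the same retinal input. We could mistake the resulting agreement for coding in screen coordinates, although weak contralateral preference would be a warning.

So even with strictly retinotopic MT, we should expect broad, flattened, largely overlapping curves instead of a clean 16° shift, with any remaining separation depending on how much the children fixate. To recover the shift, we need in-scanner eye tracking, fixation practice and an engaging task at the fixation point, ideally with shorter or gaze-contingent presentations. We should then reject blocks with fixation breaks and analyse against measured gaze.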